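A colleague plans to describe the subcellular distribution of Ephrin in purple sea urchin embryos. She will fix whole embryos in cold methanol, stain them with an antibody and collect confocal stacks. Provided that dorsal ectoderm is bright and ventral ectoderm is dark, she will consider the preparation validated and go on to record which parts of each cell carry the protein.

Her validation cannot support the description she wants to write. Dorsal ectoderm stains after methanol, after ordinary buffered formaldehyde and after fixation in the cytoskeleton-stabilizing buffer PEM. Yet in PEM most of that staining is on cytonemes, fine basal threads that also exist in living embryos. The other two fixatives do not show them, though that observation is limited and qualitative. Her slides could pass her test while making Ephrin look restricted to cell bodies.

She should take a PEM fixative, conventionally formaldehyde with PIPES, EGTA and magnesium, from an established urchin protocol. A modified version works in 20 minutes. After PBS washes and blocking, she should stain with both antibody and phalloidin, which checks the threads for actin. Her sections should show the ectoderm in profile, with the basal surface located by DIC and room for threads reaching 15 µm into the blastocoel.

The ventral control is worth keeping, since those cells have threads but no Ephrin. The methanol should be replaced with PEM.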